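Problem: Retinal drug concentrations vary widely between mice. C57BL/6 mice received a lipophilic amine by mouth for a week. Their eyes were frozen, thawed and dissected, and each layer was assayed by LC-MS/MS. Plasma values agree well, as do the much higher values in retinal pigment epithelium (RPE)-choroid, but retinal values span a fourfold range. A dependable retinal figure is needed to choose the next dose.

C57BL/6 eyes are pigmented, and lipophilic amines often bind melanin. Thawed retina tends to carry pigment away with it. For contaminating mass fraction f and RPE-choroid/retina concentration ratio R, measured/true = 1 + f(R − 1). At R = 100, a 1% carryover doubles the reading.

Remedy: Firm the layers by brief fixation so that they part cleanly.

1. Collect any ocular fluids immediately after euthanasia, before enucleating.
2. Fix the trimmed globe in 2 mL of 10% neutral buffered formalin at room temperature. Start with 90 minutes. This timing comes from rats, so shorten it if mouse tissue turns brittle.
3. Blot, remove the anterior segment and lens, quarter the eyecup, and clear the vitreous.
4. Lift off the retina, pick away pigment, and reject badly contaminated pieces. Peel the RPE-choroid from the sclera and weigh both samples.

Confirm separation histologically, because melanin absorbance misses carryover below about 1%. Drug loss is usually modest in pigmented rats, but the evidence is thin. Check yours by comparing fixed and fresh fellow eyes, pooling retina, RPE-choroid and sclera within each. This cannot exclude movement between layers.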